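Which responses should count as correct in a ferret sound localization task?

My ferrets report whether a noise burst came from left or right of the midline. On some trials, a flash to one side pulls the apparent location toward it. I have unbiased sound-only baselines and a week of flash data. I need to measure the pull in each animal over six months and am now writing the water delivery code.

Score each response against the speaker position that the ferret currently perceives as straight ahead under that flash. If you score against the true midline, it earns more by answering away from the light, and the measured pull can fade within a few dozen sessions. Random water near the midline won't prevent this, because mistakes at other positions still mostly point toward the flash.

To find that position, mix in sound-only trials and fit everything at once:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c)

Azimuth is x, Φ is the normal CDF, λ covers lapses, and S_c is sensory noise. D is a spout bias common to all conditions. P_c is the position you want, pinned to zero without a flash.

Begin each day from priors based on previous days, wide enough to cover daily fluctuation. After all conditions have occurred, update on every trial. Rightward responses earn water when x exceeds the posterior mean of P_c, and leftward ones otherwise. Including D would subsidize spout habits.

Direct support is sparse, so test recovery on simulated learning ferrets, including with priors two standard deviations off.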